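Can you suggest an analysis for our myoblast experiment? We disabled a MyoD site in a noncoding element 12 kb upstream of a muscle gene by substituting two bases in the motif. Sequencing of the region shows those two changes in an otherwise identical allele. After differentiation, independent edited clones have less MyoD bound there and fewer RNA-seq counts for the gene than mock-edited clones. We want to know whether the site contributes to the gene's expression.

Your design supports a conventional comparison of edited and control clones. I would plan differently for an element that had been excised, since lost DNA can include the stopping points of unannotated transcripts on either strand. Those transcripts may then continue into a nearby gene and imitate a loss of regulation. Your substitution changes a binding motif and removes no DNA, so the surrounding stopping points are retained.

Start by fitting a negative binomial model to the gene counts, with genotype and differentiation batch as factors. Use clones as the biological replicates, and combine technical repeats of each clone.

Next, compare differentiation markers and myotube formation between the groups. A clone that differentiates poorly will express many muscle genes weakly, whatever its genotype.

Finally, report the gene's fold change and uncertainty beside the binding data, showing every clone. If the reduction is consistent among equally differentiated cultures, conclude that the site contributes to the gene's expression in these cells.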